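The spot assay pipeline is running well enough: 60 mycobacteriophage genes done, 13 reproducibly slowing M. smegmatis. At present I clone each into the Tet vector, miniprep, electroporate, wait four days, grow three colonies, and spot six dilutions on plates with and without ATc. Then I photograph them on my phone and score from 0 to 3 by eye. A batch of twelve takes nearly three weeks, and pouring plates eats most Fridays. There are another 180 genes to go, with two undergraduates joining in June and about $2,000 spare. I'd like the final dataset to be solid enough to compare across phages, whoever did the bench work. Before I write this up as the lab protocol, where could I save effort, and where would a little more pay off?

Extra effort pays off most on your negatives, since even high ATc may not fully lift repression. If TetR is supplied separately, also electroporate every construct, including the finished 60, into cells lacking it. Otherwise you'd need a repressor-free vector. Call a gene toxic if it repeatedly gives roughly 100-fold fewer colonies per microgram than empty vector, but transforms normally with TetR.

I'd save effort by running overlapping batches of 24, with dilutions in 96-well plates and multichannel spotting onto rectangular plates. Pour plain plates in bulk, but keep ATc plates dark and under a week old. Keep all three colonies.

Spend the money on the multichannel, a fixed phone stand with a light box, and sequence verification of inserts. Put empty vector and the same weakly and strongly toxic genes on every spot plate, and fix the starting OD, ATc dose and imaging day.

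Replace the 0 to 3 score with log reduction in plating efficiency plus a separate colony size call, read blind. Have both undergraduates repeat the same dozen finished genes first, which tests agreement and ties in your earlier data. Report genes negative in both tests as "no toxicity detected," since expression is unconfirmed.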